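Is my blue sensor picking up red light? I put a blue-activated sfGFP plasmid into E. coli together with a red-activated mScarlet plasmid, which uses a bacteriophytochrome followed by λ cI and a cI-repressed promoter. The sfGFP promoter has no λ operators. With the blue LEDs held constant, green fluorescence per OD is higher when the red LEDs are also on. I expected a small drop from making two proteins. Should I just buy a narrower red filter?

Calling this red activation of the blue sensor could misidentify the abnormal condition. Your blue-only cultures may be suppressed. Without red, the inverter makes abundant cI to hold mScarlet off, and high cI can lower a neighboring circuit even without designed operators. Red light would relieve that effect despite adding protein load.

Before buying anything, write down the expected cI level for dark, blue, red and both. Measure both proteins across a two-color intensity grid, including zero and red doses around 1–2 µW/cm². At fixed blue, calculate background-corrected sfGFP per OD with red divided by that without red. Repressor-associated suppression predicts a ratio above one, whereas burden predicts one below.

Then repeat with the same red sensor minus the inverter. Stray activation of the blue sensor should persist. If the red dependence vanishes, the inverter is implicated. That construct responds in reverse and can express about sevenfold less, so it is not burden-matched.

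This behavior is documented in only one strain, and even a clean control will not establish that cI binds your promoter.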